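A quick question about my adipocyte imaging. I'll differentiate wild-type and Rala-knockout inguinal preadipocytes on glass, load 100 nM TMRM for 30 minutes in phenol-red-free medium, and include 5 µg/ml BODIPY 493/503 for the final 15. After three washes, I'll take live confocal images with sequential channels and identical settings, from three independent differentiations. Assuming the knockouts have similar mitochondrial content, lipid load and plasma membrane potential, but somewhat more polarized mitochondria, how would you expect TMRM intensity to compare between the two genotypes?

I'd expect the knockouts to be brighter, with the extra TMRM signal in their mitochondria.

TMRM is a permeant cation that distributes according to voltage, first across the plasma membrane and then across the inner mitochondrial membrane. You've taken plasma membrane potential and mitochondrial content to be similar, which leaves mitochondrial polarization to set the difference. At 37°C, about 60 mV gives a tenfold change in accumulation, so an extra 5–10 mV would mean roughly 20–45% more dye. The measured increase may be somewhat smaller, since 100 nM can begin to self-quench in the matrix.

Could it just be staining these fatty cells regardless of potential? For that to hide the difference, voltage-independent staining would have to rival the mitochondrial signal. But polarized mitochondria concentrate the dye several hundredfold or more over the cytosol, and a charged dye has little preference for the neutral core of a lipid droplet. You're also washing three times and resolving mitochondria from BODIPY-labelled droplets in sequential confocal channels. With similar lipid loads, any remaining background should be shared, so it would only trim the fold difference a little.

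I'd measure background-subtracted mean intensity within a mitochondrial mask, keep the pixels unsaturated, and image both genotypes at the same interval after washing. Average the cells within each differentiation and compare those three pairs of values. You should see the same mitochondrial staining pattern, modestly brighter in the knockouts.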